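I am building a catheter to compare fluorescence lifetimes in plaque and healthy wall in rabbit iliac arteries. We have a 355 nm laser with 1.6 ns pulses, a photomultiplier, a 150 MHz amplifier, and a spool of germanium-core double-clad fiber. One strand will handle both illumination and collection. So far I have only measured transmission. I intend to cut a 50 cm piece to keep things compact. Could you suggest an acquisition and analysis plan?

Most builders would start with a short fiber, expecting less glass to give less background. However, with cladding illumination, this fiber fluoresces chiefly at the input. Shortening it removes little background and sacrifices the delay that distinguishes it from tissue. At 50 cm, the signals arrive only 5 ns apart and blend, lowering your lifetimes. Their overlapping spectra defeat filters.

1. Cut at least 1.6 m, giving a round trip of about 16 ns, and couple into the inner cladding while avoiding the core.
2. Compare saline with artery. Expect an initial burst in both and a delayed pulse from artery alone.
3. Gate from the intervening minimum through five to seven lifetimes of decay, and subtract the steady baseline.
4. Compute τ = ΣtI(t)/ΣI(t) − t₀ for the gated intensity I, setting each channel's t₀ so that a known dye reads correctly.
5. Check detector saturation, independence from sample distance, and another standard.

That length comes from one setup, so use more if saline is still decaying inside your gate. Avoid fluorescent tip glue, which timing cannot reject.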